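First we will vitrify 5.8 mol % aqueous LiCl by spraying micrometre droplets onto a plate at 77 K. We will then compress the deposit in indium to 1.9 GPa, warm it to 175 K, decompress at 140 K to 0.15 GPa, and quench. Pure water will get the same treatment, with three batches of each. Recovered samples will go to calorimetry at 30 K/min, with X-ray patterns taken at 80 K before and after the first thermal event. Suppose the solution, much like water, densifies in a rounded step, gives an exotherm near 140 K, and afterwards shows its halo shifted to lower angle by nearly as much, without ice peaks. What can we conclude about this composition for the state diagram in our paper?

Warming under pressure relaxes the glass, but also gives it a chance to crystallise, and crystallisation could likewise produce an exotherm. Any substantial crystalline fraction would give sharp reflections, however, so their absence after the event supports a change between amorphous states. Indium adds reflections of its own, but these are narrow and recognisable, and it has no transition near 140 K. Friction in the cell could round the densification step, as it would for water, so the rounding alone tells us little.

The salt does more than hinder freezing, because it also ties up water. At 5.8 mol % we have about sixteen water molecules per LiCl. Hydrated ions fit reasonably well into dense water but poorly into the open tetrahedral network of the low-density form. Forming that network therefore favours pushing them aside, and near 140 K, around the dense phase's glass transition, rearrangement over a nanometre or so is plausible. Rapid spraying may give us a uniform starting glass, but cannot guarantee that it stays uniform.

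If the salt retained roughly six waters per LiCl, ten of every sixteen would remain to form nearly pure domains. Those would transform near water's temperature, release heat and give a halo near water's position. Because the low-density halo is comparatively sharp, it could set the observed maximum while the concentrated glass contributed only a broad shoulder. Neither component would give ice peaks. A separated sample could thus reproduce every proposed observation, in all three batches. Yet that picture assumes that a distinct low-density form appears at all. With so much water bound to ions, might we have just one glass throughout? Our quench traps it in a compressed state. On regaining mobility at ambient pressure, it would swell, shed stored enthalpy and shift its halo, with no transition involved, although different labs report conflicting results on whether such solutions behave this way. Concentrated LiCl solutions soften near 140 K anyway, so the match with water could be coincidence, and patterns from either end cannot reveal the route.

Two distinct glasses should each have their own glass transition, whereas a single relaxing glass should show much the same one before and after the exotherm. Our calorimeter can test that.

For the diagram, we should report densification and recovery without claiming polyamorphism or separation. We can be sure the present observations are insufficient, while relaxation remains a strong suspicion. We should heat just past the exotherm, cool and rescan, looking for a separate, lower glass transition in the first scan only. As a cross-check, closely spaced diffraction patterns should show whether two halos trade intensity or one moves smoothly.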